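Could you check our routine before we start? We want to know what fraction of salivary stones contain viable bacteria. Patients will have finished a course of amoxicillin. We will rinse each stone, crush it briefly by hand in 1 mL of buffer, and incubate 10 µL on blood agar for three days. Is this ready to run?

You are sampling something embedded in dense material. Such material limits movement in and out, so scarce targets can seem absent. Whole mouse embryos, for instance, can stain negative for weak RNA signals that sections reveal, possibly through poor probe entry.

Your crumbs may retain bacteria, and plating only 1% could then understate colonization. In kidney stones, counts often border on the detection limit, and brief bead beating finds positives that brief grinding misses, apparently releasing more than it kills.

For salivary stones that is only a suspicion, so pilot it first. Randomize equal-mass portions to your crushing or to one 15-second run with metal beads at about 8,000 rpm. Keep volumes equal and include blanks. If extra positives consistently favour beating and the blanks stay clean, switch.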